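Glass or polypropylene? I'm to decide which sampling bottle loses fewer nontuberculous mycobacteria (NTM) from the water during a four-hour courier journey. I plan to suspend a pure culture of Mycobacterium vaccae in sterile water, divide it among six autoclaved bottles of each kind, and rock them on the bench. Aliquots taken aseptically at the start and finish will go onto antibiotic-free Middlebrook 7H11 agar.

The natural first move is to count every colony and compare the final concentration with the starting one. Is there any reason not to here?

I know when such totals mislead. In one chloraminated city system, with cetylpyridinium chloride decontamination and antibiotic-free agar, mass spectrometry confirms fewer than a tenth of first-draw isolates from the highest-count taps as NTM. Buildings there with low counts give mostly NTM. That is why environmental colonies need staining and identification, with the count scaled by the sample's NTM fraction when many go unconfirmed.

But my bottles will hold one known mycobacterium in sterile water. There are no other microbes to grow, and no unknown mycobacteria for a database to miss. Whichever accounts for those tap water colonies, it is absent here. Ordinary counting is right.

1. I'll disperse the suspension thoroughly and keep it mixed while filling, so that all twelve bottles start alike. Fill volumes and bottle shapes will match as closely as possible.
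2. I'll take a starting aliquot from each, rock them together for four hours, and sample again after the same brief mixing.
3. I'll make tenfold dilutions and spread 0.1 mL of each on duplicate plates.
4. I'll incubate everything together under the strain's usual conditions and count plates with about 30 to 300 colonies.
5. I'll calculate colony-forming units per mL as mean colonies × dilution factor ÷ 0.1 mL.
6. For each bottle, percent recovery will be 100 × final concentration ÷ starting concentration.
7. I'll compare log recoveries between materials, treating bottles as the replicates, and give the difference with a confidence interval.

Every colony goes into the tally as M. vaccae. I'll recommend the material with better recovery, or the cheaper one if the difference is too small to matter.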